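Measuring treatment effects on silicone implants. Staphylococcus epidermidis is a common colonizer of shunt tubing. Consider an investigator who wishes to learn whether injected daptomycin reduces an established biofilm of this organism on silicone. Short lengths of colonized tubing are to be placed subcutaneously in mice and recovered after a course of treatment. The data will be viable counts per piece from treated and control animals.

Whole tubing alone cannot support a negative verdict. With the related S. aureus, vancomycin can leave counts in whole pieces unchanged while reducing them on lengthwise halves. Plugging of the lumen by host tissue is one possible reason. The silicone work should therefore begin with a comparison of both shapes.

Prepare 0.5 cm lengths from a single batch and halve some along their axis. Coat them overnight in fetal bovine serum, incubate with 10⁶ cells/mL for 90 minutes at 37°C, rinse, and plate spares to confirm even adhesion. Each mouse receives both shapes in separate pockets, with the halves lying lumen down on the tissue. Once untreated burdens plateau, assign several mice each to vehicle, daptomycin and a reference drug.

Calculate each shape's reduction as the vehicle group mean minus the treated group mean, using one average log10 count per mouse, and repeat the experiment. Failure on both shapes calls for examining dose, susceptibility and tolerance. Similar reductions favor retaining whole tubing. A clearly greater reduction on halves means adopting them and describing the result as activity against tissue-exposed biofilm.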